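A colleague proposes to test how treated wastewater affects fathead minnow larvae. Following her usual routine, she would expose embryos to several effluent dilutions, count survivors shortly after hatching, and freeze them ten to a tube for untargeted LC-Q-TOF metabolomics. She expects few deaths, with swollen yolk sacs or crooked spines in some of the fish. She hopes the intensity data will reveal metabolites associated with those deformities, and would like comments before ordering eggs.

The main thing to reconsider is filling tubes without regard to appearance. In drug-exposed zebrafish, severely abnormal larvae differ metabolically from the rest, and one 120-hour larva can give about as many quality-filtered features as ten. Mixed tubes would likewise cut the link between a minnow's deformity and its profile.

Equal coverage isn't established for minnows, and even zebrafish results depend on the lab. She should therefore begin with about five single larvae and five pools of ten from one spawn at her sampling age. Both types need blanks, repeat injections and dilutions, so she can compare surviving features, precision and the metabolites she needs.

The zebrafish procedure gives her a starting point.

1. Keep embryos in individual wells, with controls from the same spawn. Note deformities and hatching as well as deaths, since survivors may remain unhatched.
2. Freeze 8–12 living larvae per treatment one by one, covering both healthy and deformed fish.
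3. Freeze-dry each, bead-mill in 500 µL of 80% isopropanol, and spin down. Use 20 µL injections for reversed-phase and 4 µL for HILIC.
4. Accompany each batch with blanks, aliquots of pooled reference at one larva equivalent, and reference dilutions spanning 50–200%.
5. Accept a feature when its reference median reaches 2.5 times the blank median, its dilution slope is positive with R² above 0.64, its reference relative standard deviation is under 60%, and it appears in at least 80% of both dilution and biological samples.
6. Divide by the batch reference median, followed by the same-spawn control median.
7. Tag each point on a principal component plot with its phenotype, to see whether deformed fish are responsible for the separation.

If single minnows give her the metabolites she needs with tolerable variation, she should order eggs for one scored fish per replicate. If not, she should order enough for the smallest workable pools, sorted by deformity.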